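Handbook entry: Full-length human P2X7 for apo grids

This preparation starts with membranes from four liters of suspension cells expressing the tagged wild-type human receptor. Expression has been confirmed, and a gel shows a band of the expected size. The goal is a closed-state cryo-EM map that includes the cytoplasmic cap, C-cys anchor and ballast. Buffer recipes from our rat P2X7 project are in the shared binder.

A hurried preparation using the rat recipe could make the cytoplasmic domains look intrinsically disordered. With only 8 mM cholesteryl hemisuccinate (CHS), that region of human P2X7 fades while the extracellular and transmembrane domains still reconstruct.

1. Homogenize in 50 mM Tris pH 8.0, 150 mM NaCl and 15% glycerol to disperse the membranes.
2. **Extract in 40 mM dodecyl maltoside (DDM) with 17 mM CHS**, because the human receptor needs more sterol. A final 50 mL takes 1.02 g DDM and 517 mg CHS Tris salt. Sonicate your own stock, since standard premixes supply too little CHS. This concentration works, but the optimum is unknown.
3. Mix for 90 minutes, then remove insoluble material at 186,000 × g for one hour, both at 4 °C.
4. Affinity-purify in Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS, since only extraction needs the increase.
5. Remove aggregates by size exclusion in 20 mM HEPES pH 7.0, 100 mM NaCl and 0.5 mM DDM.
6. Classify early data in 3D. If many particles lack cytoplasmic density despite intact protein, revisit the CHS.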